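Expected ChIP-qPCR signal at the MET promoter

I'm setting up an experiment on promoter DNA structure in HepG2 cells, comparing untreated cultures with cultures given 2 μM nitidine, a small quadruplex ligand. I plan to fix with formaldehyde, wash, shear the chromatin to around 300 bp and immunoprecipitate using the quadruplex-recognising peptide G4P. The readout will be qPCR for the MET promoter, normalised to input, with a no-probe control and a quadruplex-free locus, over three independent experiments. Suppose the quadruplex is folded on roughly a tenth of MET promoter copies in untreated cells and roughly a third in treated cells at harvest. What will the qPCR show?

Your signal should track the fraction of MET promoter fragments carrying a quadruplex that G4P can capture, provided recovery per folded copy is similar in both conditions.

Nitidine could upset that, because it stacks on the outer tetrads that G4P also recognises. To erase a rise from a tenth to a third, though, it would have to mask about 70% of the folded sites during capture. It is a small, reversible binder with no amino group for formaldehyde to crosslink readily, and washing, lysis and dilution should take it far below the original 2 μM before it meets a high-affinity probe. Substantial masking is therefore unlikely.

Folding could also change after harvest, particularly once the ligand is removed. However, you fix first, which helps preserve the local chromatin state, and folded quadruplexes are generally long-lived in potassium-containing buffer. Conversely, sites that were duplex should mostly stay duplex in 300 bp fragments kept cold. Some drift is possible, but it is unlikely to equalise the samples.

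You should see MET enriched over both the no-probe control and the quadruplex-free locus, with a higher signal after nitidine. Expect roughly a threefold increase after background subtraction, equivalent to about 1.7 cycles after input normalisation, and a somewhat smaller raw ratio if background is appreciable. The percent-input values will be well below 10% and 33%, because capture is inefficient, so the result reports the relative increase in folding and not the absolute fraction folded.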